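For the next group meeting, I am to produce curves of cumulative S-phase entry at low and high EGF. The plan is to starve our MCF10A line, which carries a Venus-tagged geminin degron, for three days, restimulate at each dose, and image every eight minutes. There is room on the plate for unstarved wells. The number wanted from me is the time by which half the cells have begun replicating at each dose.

Counting Venus onsets would give me curves of APC/C-Cdh1 inactivation. That would do for S-phase entry in cycling cells, but in the first cycle after starvation, MCF10A median EdU turns detectable about an hour after onset. My halfway times could land ahead of detectable synthesis. I can't simply add an hour, either. That is a thinly supported figure for an mCherry construct after 48 hours of starvation, and my setup differs.

So I'll film both doses beside unstarved wells, with one onset rule. In a calibration run, I'll stop while cells are entering S phase, give 10 μM EdU for 15 minutes, fix, stain and match nuclei to tracks. Then I'll plot median EdU by time since onset, with over 50 cells per bin, and see where each condition clears background by the same criterion. Replicates need to agree.

If EdU rises at onset throughout, the curves stand. Otherwise I'll title them APC/C-Cdh1 inactivation and try adding each dose's own lag, presenting the shifted halfway times as population estimates of detectable synthesis.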